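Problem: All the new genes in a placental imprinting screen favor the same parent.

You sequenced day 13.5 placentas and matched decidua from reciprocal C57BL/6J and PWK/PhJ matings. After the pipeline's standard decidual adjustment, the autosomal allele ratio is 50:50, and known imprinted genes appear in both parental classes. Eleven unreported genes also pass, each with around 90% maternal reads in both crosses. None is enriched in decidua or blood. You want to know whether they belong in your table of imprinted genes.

Likely cause: The reads may come from the narrow layer of maternal cells next to invading trophoblast. This layer sticks to the placenta during dissection, but is swamped by other cells in a whole piece of decidua. The reference therefore understates its characteristic genes. Your balanced autosomal ratio shows that the adjustment works for typical genes, while the strong bias, reciprocal agreement and lack of enrichment are all compatible with expression in this layer.

Check the calculation:

1. Score each autosomal gene as the PWK share with a PWK mother minus the PWK share with a PWK father.
2. Compute r as genotype-matched decidual expression over placental expression. Fit bias ≈ c × r to presumed biallelic genes, then deduct c × r throughout.
3. Demand significance, replication and an absolute score of 0.4 or more. Discard genes with r over 3 and blood-enriched newcomers. Rerun the eleven with the highest contamination estimate and a threshold near 0.7.
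4. Compare their parental direction and proximity to parent-specific methylation with those of your known genes. Eleven maternal calls are already a warning. Scarce methylation adds to it, though methylation-independent imprinting exists.

Resolve the cause, even if all those checks pass:

5. Examine spatial single-cell data, or hybridize probes to sections with the decidua still attached. If maternal cells along the invasion front express a candidate, its bulk ratio cannot be interpreted. Additional staining in trophoblast does not rescue it.
6. Assay alleles in hybrid trophoblast cultures or individual cells confirmed as fetal by genotype. Alternatively, transfer hybrid embryos to a third strain whose transcripts you can distinguish.

What to report: Leave the eleven out of the table and downstream imprinting analyses until fetal bias is shown. Write, "These genes are maternally biased in dissected placenta, through either maternal interface cells or imprinting. Their allelic expression in trophoblast is undetermined." Imprinting has not been disproved.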